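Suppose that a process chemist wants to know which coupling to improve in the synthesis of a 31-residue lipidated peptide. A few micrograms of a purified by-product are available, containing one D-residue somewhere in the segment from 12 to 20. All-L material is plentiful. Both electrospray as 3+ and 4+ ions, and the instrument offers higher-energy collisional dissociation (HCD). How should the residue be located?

The two compounds give fragments of identical mass, so the answer must come from a difference in intensities. Whenever a measurement rests on a difference, optimising it on the reference alone is unsafe. A setting can give excellent signals from both samples while making them look alike.

Here that setting is precursor charge. The chemist might favour 3+, reasoning that less mobile protons should preserve stereochemical differences, and a full fragment ladder from the reference would seem to agree. Yet in this peptide 3+ does not reveal the site, and the by-product would be spent with no coupling identified. This has to be learned as a fact, since its mechanism is unknown.

The chemist should isolate 4+, start at 20% normalised collision energy, and collect about twenty spectra of each compound. Each intensity is divided by the sum of all matched fragments, and the reference is subtracted from the sample for each doubly charged y ion. The strongest significant gain marks cleavage about one or two bonds C-terminal to the D-residue. This works only for central sites, roughly 11 to 21, which covers the segment in question. A gain at y14, for example, means cleavage after residue 17 and points to 16 or 17. The chemist would report a window of about three residues and confirm it with a synthetic epimer.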